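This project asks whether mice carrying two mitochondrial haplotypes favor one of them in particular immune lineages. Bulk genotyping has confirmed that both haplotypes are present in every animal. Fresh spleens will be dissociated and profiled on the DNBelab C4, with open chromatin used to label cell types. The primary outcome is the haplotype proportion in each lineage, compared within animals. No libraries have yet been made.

We will fix washed, intact splenocytes for 10 minutes on ice in 1 mL of precooled absolute methanol before permeabilization and tagmentation. This choice governs the precision of every haplotype estimate. Isolating nuclei would discard most mitochondrial DNA, while the formaldehyde used in 10x workflows recovers it inefficiently on C4, conceivably because crosslinks interfere with amplification. With methanol, we anticipate that about half of all fragments will be mitochondrial.

Because that expectation has little replication behind it, a pilot will verify yield, promoter signal and agreement with peaks from conventional nuclei. Added human cells will reveal leakage, which must stay below 1%.

Reads will be mapped with nuclear mitochondrial insertions masked. The allocation of mapped pairs per cell will be target coverage × mitochondrial genome length / (mitochondrial share × usable bases per pair × nonduplicate share), increased if necessary to secure several thousand unique nuclear fragments. We will summarize haplotype proportions by lineage and treat each mouse as one replicate.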